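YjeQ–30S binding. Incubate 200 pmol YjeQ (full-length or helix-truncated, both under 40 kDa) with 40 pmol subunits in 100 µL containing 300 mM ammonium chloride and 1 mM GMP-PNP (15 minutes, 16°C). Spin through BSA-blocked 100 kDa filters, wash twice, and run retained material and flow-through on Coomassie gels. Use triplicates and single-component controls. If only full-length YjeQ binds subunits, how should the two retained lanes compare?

A 100 kDa membrane retains the 30S subunit, which is roughly 850 kDa, together with anything bound to it. Free YjeQ of either length is small enough to pass through. GMP-PNP favours the subunit-binding state, while 300 mM ammonium chloride suppresses weak electrostatic sticking to the RNA.

The reaction contains 2 µM YjeQ and 0.4 µM subunits. With one site per subunit, at most 40 pmol of YjeQ can be specifically retained. That is roughly 1.5 µg, so even partial occupancy should be visible with Coomassie.

Could leftover free protein mimic binding, given the fivefold excess? If each spin leaves roughly a tenth of the volume, the first spin and two washes reduce 200 pmol to about 0.2 pmol, too little to matter. The YjeQ-only controls will show any additional retention on the filter.

Both retained lanes should therefore show the same ladder of small-subunit proteins at similar intensity, mostly below 30 kDa. The full-length lane should have one extra band near 39 kDa, at up to about one copy per subunit. The truncated lane should resemble the subunit-only control, with nothing above background at the variant's slightly lower position.

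Both flow-through lanes will contain plenty of YjeQ, since at least 80% is unbound even in the full-length reaction. Score binding from the retained YjeQ band, normalised to a ribosomal protein band and averaged over the triplicates.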